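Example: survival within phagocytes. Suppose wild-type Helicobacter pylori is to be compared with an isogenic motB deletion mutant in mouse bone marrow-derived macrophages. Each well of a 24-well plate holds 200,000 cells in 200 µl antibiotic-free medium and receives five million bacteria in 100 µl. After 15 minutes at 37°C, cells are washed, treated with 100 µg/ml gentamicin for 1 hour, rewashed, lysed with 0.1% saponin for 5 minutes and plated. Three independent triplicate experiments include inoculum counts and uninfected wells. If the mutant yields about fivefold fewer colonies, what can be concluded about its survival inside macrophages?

I first ask what a colony represents here: a bacterium that reached a macrophage, was internalised and stayed alive. Deleting motB leaves flagella that cannot rotate, so the first of those steps could differ greatly.

The 300 µl of medium stands roughly 1.5 mm deep, and there is no centrifugation. Wild-type cells swimming at tens of micrometres per second can cover that distance within 15 minutes. Nonmotile cells settle and diffuse only tens of micrometres in that time, with some help from mixing. That could easily produce a fivefold difference in contact and uptake, and matching inoculum counts would not reveal it.

I also wonder about unequal sensitivity to gentamicin or saponin, but a motor defect gives little reason to expect a fivefold difference in either.

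So I can conclude only that fewer viable, gentamicin-protected mutants were recovered. Reduced delivery is the likeliest explanation, and this single time point cannot establish a survival defect. I would spin both strains onto the cells, check uptake by inside/outside staining, and express colonies at later times, such as 3 and 6 hours, relative to each strain's own count immediately after gentamicin. A steeper mutant decline would then support poorer intracellular survival.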